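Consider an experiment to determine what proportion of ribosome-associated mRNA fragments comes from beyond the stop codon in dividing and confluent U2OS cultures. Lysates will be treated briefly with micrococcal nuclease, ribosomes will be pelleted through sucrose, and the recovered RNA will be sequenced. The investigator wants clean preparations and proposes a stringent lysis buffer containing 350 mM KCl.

Stringent buffers remove loosely bound material in many purifications, but here the buffer also sets the conditions for digestion. A mild digest yields more 3′UTR reads at 350 mM salt than at 100 mM, sometimes a quarter of all mRNA reads. Stronger digestion reduces them. The proportion measured therefore reflects the preparation as well as the cells, and cannot by itself be called ribosome occupancy.

Because findings vary among laboratories, begin with a calibration. Divide unlysed cells into three portions of under 1 ml each. Digest two at room temperature with 100 U for 40 minutes, one in 100 mM KCl and one in 350 mM. Give the third 600 U for 2.5 hours in 350 mM. Pellet all alike, sequence in duplicate, and divide 3′UTR reads by total mRNA reads. A reduction exceeding the duplicate variation shows which variable controls the share.

Use the same salt, detergent and digestion for dividing and confluent cultures. Unless the fragments themselves are wanted and their origin will be tested, choose the lower salt or the fuller digest.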